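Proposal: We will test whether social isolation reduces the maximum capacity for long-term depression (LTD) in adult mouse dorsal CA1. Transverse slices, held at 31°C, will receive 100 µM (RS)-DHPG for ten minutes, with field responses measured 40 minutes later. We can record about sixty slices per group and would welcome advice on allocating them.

Review: The allocation depends on whether one conventional dose reaches the limit that you want to compare. Wherever a response is still climbing with dose, less sensitive tissue appears to have less capacity, and replication cannot separate the two.

In adult rat CA1, 100 µM gives only about half-maximal LTD, for reasons unknown. The EC50 is roughly 120 µM dorsally and 70 µM ventrally, and the dorsal maximum needs about 1 mM. Mice may differ, but I suspect that you could report lost capacity when isolation had only shifted the curve.

Please spread each group's slices across vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM, about seven apiece, each from a different mouse. Use the remainder to check that combined mGlu1 and mGlu5 antagonists block the millimolar effect. Test EC50s and maxima separately, and speak of capacity only if the top two concentrations agree.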